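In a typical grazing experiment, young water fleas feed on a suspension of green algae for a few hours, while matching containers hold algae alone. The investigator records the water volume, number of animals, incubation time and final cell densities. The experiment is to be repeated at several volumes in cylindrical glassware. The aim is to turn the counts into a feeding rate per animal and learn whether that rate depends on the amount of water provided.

Suppose N animals each clear F millilitres per hour from V millilitres. Algae then decline relative to controls at rate NF/V. After t hours, grazed and control densities satisfy Cg/Cc = exp(−NFt/V), giving F = V × ln(Cc/Cg)/(Nt).

Although this accounts for volume and algal growth, F itself depends on the water's shape. Define r = h/D, with water depth h and internal diameter D. At equal volume, a higher r means slower swimming and lower clearance, probably because animals climb longer, rest more and encounter less food. Controls contain no animals, so they cannot cancel this, and adequate oxygen does not prevent it.

Adding volume by deepening therefore lowers F, while adding it by widening generally raises F. Both confound volume with shape. To separate them, proceed as follows.

1. Calculate r for your vessels, and choose a value matching any assay you must compare against.
2. Substitute h = rD into V = πD²h/4 to obtain D = (4V/(πr))^(1/3), in centimetres. At r = 0.6, 250 mL needs a diameter of 8.1 cm and a depth of 4.9 cm.
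3. Because absolute depth still grows, run each volume at two or more ratios if possible, and test their interaction.
4. Prepare about six grazed vessels and six controls per geometry, equalising body size, animals per litre, initial food and intermittent mixing.
5. Calculate F for each grazed vessel, and verify that oxygen and control densities agree across shapes.
6. To examine behaviour, film from two perpendicular directions and divide total distance by total time, including rests. Never rescale F by the speed change.
7. Before replacing an established vessel, run old and new together.

Constant-ratio scaling remains an inference, and the mechanism rests on correlation. Support is limited to young Daphnia and Moina in small vessels a few centimetres deep, so measure the effect in larger ones. Directional light or predator cues may override it.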